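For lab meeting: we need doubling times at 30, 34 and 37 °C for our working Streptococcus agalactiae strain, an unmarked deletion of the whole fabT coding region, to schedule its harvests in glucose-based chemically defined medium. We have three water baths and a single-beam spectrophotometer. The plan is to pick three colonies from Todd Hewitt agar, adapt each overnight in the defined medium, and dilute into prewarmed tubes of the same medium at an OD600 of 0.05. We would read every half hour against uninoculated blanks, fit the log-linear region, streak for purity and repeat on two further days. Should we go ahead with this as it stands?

The first consideration is whether this mutant can grow in a defined medium that may supply no fatty acids. A deletion in fatty acid synthesis could allow growth on Todd Hewitt agar, followed by a decline once carried-over lipids ran out. FabT, however, is the transcriptional repressor of the pathway. Removing it derepresses the synthesis genes and should not create a fatty acid requirement. An unmarked deletion also leaves no cassette to disrupt expression of the neighbouring genes, and the overnight adaptation would reveal an unexpected growth failure before any curve was started.

Loss of FabT can alter membrane composition, so the strain may respond to temperature differently from its parent. That is part of what is being measured. Because the purpose is to schedule harvests of this same strain in this same medium, neither a wild-type comparison nor complementation is needed. A faster-growing suppressor could distort one culture, but three colonies on each of three days should expose such an outlier.

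The likeliest remaining route to a misleading number is optical. Streptococci form chains and settle, and chain length may vary with temperature, so OD600 need not track colony counts. With ordinary mixing before each reading, it still tracks biomass well enough to time a harvest. Fitting only the log-linear region excludes both the initial lag and the flattening caused by acidification or high turbidity. A single-beam instrument is adequate when zeroed against the uninoculated medium.

Finally, a start at 0.05 gives three doublings before an OD600 of 0.4. Even a doubling time as short as 40 minutes would yield about five readings over that interval, and slower cultures would yield more. Prewarming limits temperature transients, while the purity streaks cover contamination.

There is little risk that these doubling times will mislead the harvest schedule, and the experiment should go ahead as it stands.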